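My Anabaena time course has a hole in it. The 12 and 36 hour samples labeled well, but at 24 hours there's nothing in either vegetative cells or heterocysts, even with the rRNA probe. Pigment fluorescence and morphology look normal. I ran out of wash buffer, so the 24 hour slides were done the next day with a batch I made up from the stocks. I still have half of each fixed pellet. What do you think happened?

The new wash buffer is the prime suspect. Losing even rRNA signal from both cell types points to a technical failure, and a wash with too little salt or too much formamide would strip the probes while leaving pigments and morphology intact.

These are the possibilities in order:

1. The wash was too stringent. Omitting the SSC, or diluting a working stock as though it were 20x, would do it. For a typical smFISH wash, 50 ml contains 5 ml of 20x SSC, 5 ml of formamide and 40 ml of nuclease-free water, but check against your own recipe.

2. Something else differed that day. Probe could have been left out, the incubator could have run hot, or the slides could have dried or sat in buffer overnight. Fresh slides processed without a pause, using your saved imaging settings, will cover these.

3. The RNA was degraded. RNase could have come from the new buffer's water or bottle, or the 24 hour sample could have been poorly fixed or stored. Clean reagents solve the first, but only a new sample solves the second.

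Before committing the pellets, take a small portion of the 24 hour sample and one of the good samples, and hybridize both with just the rRNA probe. Wash one slide of each in the suspect buffer, if any remains, and another in carefully remade buffer, preferably from fresh stocks. Comparing the two buffers on a conductivity meter will expose a large salt error in a minute.

If both samples fail only in the suspect wash, you have your answer. If everything labels, it was a one-off handling error. Either way, rerun 24 hours alongside some 12 and 36 hour material so that intensities are comparable. If the 24 hour cells fail in both buffers while the control works, repeat their permeabilization once, then collect that time point again with a flanking one to link the experiments.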